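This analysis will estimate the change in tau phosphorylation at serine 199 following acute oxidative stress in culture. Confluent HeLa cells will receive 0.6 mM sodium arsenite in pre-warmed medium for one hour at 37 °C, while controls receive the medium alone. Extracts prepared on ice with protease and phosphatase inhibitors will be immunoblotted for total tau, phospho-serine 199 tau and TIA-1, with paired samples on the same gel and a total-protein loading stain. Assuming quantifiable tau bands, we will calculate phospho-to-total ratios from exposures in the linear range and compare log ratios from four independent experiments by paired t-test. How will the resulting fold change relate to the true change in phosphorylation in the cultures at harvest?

I'll follow the phosphorylated tau from dish to ratio. At harvest, its phosphate could be removed by phosphatases, or more could be added by kinases. Cold extraction with inhibitors and the dilution of ATP should leave little opportunity for either, and the paired samples receive the same handling.

Next, could some tau stay in a discarded pellet? Arsenite induces TIA-1 granules, and tau can associate with them. To distort the ratio appreciably, though, a sizeable pool would have to become insoluble and differ in phosphorylation from the rest. That seems unlikely for modest tau levels after one hour, especially with ordinary detergent extraction. A marked fall in total tau relative to the loading stain would flag it. On the membrane, transfer efficiency and antibody affinity largely cancel between paired samples, given linear exposures and a phosphorylation-independent total tau antibody.

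I also wonder whether HeLa cells respond differently from neurons. They may, but that limits generalisation and introduces no error into a measurement of these cultures. Their low tau abundance is covered by the assumption of quantifiable bands.

I therefore expect the back-transformed mean log ratio to approximate the true fold change in serine 199 phosphorylation per unit tau at harvest, within ordinary blotting error and without a substantial bias in either direction. It should be reported with its confidence interval as a relative, population-average change in arsenite-treated HeLa cells, since it does not give the absolute fraction of tau phosphorylated.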